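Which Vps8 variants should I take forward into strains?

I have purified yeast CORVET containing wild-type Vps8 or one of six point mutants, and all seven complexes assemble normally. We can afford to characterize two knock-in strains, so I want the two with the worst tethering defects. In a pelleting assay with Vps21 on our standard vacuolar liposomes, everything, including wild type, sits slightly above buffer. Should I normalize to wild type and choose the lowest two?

Don't rank them yet. With wild type so near background, those ratios are mostly noise. Your standard liposomes probably contain 1–2 mol% PI3P, and efficient CORVET tethering takes five to ten times that much.

Remake them with 10 mol% long-chain PI3P, subtracting the increase from PC. The remainder, in mol%, is dilinoleoyl PC/PE/PS/PA at 37.6/18/4.4/2, soy PI at 18, ergosterol at 8, and diacylglycerol and fluorescent PE at 1 each. Keep all of it, because extra PI3P won't rescue a bare dilinoleoyl PC/PE membrane or a palmitoyl-oleoyl version.

Test wild type first, using 100 nM complex and 0.17 mM lipid carrying GTP-loaded Vps21. After 10 minutes at 27 °C, spin for 5 minutes at 2,500 × g. The tethered fraction is 1 − (supernatant fluorescence / pre-spin fluorescence).

Once wild type clearly exceeds buffer-only and Rab-free controls, run replicates on that batch and rank by (mutant − buffer) / (wild type − buffer). The PI3P requirement is only roughly mapped, so a short wild-type titration is worthwhile before committing to strains.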